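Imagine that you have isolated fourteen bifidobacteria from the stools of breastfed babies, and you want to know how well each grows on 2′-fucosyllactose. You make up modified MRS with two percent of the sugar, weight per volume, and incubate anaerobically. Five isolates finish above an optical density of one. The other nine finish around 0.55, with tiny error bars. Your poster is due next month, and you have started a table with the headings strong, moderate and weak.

What would you have to believe to fill in that table? You would have to believe that once there is enough sugar, extra sugar does no harm. But yield can climb to a peak and come back down, and at two percent you may see only a little over half of what a strain can do. Tiny error bars won't warn you, because every replicate got the same dose.

So the step that matters most is to test well below two percent. Take a known utilizer and several isolates, and give them 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2 percent. You need the range because too little sugar also lowers yield. Keep the inoculum and medium strength fixed, and include lactose and no-sugar controls. Follow three biological replicates for about 72 hours, recording whole curves, since a culture may pause and then grow again.

Now subtract the blanks and plot final density against concentration. Screen your collection near the top of that plot, and at a second concentration too, since strains may differ. Around 0.6 to 0.8 percent is a sensible first guess.

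Before any isolate goes under moderate or weak, it gets the whole series. Divide its density at the screening concentration by its peak density, and subtract the result from one. That is its shortfall. Confirm the peak in a fresh run. Your poster should show both densities, their concentrations, and whether the grade changed.

Someone always asks whether this is just acid. Well, a simple acid ceiling would make the plot go flat, so it wouldn't explain a fall. If you see one, measure starting and final pH and leftover sugar, run a matching lactose series, and try another supplier. The evidence here is thin and the mechanism unknown, with pH, osmotic effects and impurities all still possible. You therefore can't just double your old numbers. You have to find your own peaks.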